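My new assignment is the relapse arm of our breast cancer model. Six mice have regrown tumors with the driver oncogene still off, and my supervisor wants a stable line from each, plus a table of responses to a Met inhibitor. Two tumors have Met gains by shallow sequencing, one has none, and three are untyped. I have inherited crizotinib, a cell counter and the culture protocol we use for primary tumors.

Ordinarily I would reuse the primary tumor medium and compare drug with vehicle, but that assumes amplified Met signals by itself. It may still need hepatocyte growth factor (HGF), which stroma can provide and which serum, EGF and insulin may not replace. I could end up with idle controls, equally idle treated wells, and a table full of false resistance. So HGF has to be here before the first mouse is dissected.

First, I will make DMEM with 10% serum, 1% glutamine stock, 1% penicillin/streptomycin, 10 ng/mL EGF and 5 µg/mL insulin, with no inducer.

Second, the amplified digests go straight into this medium plus 250 ng/mL recombinant HGF, with a smaller dish left unsupplemented. I will divide the other digests between the two media.

Third, I will save tumor DNA and compare its Met copy number with early passages by qPCR, normalized to a reference gene and normal tissue. A drop would suggest overgrowth by other cells or loss of the amplicon.

Fourth, once vials are banked, I will lower HGF to the smallest dose that maintains growth and amplification. My starting dose is workable, but nobody has shown it to be optimal.

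Fifth, every line, including the non-amplified one, spends three days in vehicle, HGF, 500 nM crizotinib, or HGF with crizotinib. My table will list doublings, log2(final count/starting count), pairing each drug condition with its own HGF-matched control. Wherever that control fails to grow, I will write "not assessable."

Finally, I will blot for phospho-Met, which should rise with ligand and fall with drug.

I should not assume the outcome. Direct support is slim, other groups' experience is mixed, and deriving cells in HGF might itself favor dependence. My parallel dishes are the check. If one thrives and stays amplified and drug-sensitive, I will leave it unsupplemented, since HGF might blunt its response.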